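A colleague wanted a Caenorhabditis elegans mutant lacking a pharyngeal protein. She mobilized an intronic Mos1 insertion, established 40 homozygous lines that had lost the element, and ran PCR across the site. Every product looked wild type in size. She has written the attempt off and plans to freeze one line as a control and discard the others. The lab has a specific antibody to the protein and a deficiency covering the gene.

Her gel cannot support either decision. Complete excision and intact exons can coexist with loss of protein, because a small or distant noncoding lesion leaves the band looking normal. The evidence for this comes from one fly allele, but she can check her worms directly. She should stain all 40 lines alongside positive and null controls, test reproducibly dim lines for failure to complement the deficiency, and then sequence their whole locus, including introns, against the parental strain. The line she freezes as a control must first show normal protein and phenotype.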